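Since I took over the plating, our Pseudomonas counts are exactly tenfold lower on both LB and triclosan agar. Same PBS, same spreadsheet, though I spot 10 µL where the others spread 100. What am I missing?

Almost certainly the spreadsheet still assumes 100 µL plated. A 10 µL spot carries a tenth as many cells, so the calculated counts come out exactly tenfold low on both media.

CFU/mL is colonies multiplied by the dilution factor, divided by the volume plated in mL, so you need 0.01 where the others use 0.1. For example, 20 colonies from a spot of the 100,000-fold dilution is 200 million CFU/mL, but the old formula would report 20 million. The volume may be hidden as a "times 10" in the formula or folded into the dilution column. If so, multiply your results by ten, and nothing needs repeating. Give plated volume its own column so that everyone can share the sheet.

If the volume is already entered correctly, check whether you number your dilutions one step differently from the others, for instance by calling the first 1:10 tube neat. Working one sample through by hand with a colleague should expose that. If you are still stuck, spot 10 µL and spread 100 µL from the same dilution series, and the two should agree once corrected for volume.

For future spots, count the dilution giving about 3 to 30 colonies and average at least three spots, reading them early before the Pseudomonas colonies merge.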